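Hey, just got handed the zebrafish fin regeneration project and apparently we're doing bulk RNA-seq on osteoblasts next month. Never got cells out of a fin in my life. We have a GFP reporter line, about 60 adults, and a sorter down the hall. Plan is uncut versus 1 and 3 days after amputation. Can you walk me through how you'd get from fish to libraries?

I'd practice on six fish, then run four pools of four per timepoint. Under tricaine, amputate half the caudal fin. Collect the regenerate plus one stump segment, and matching tissue from uncut fish. Stagger amputations so each sort includes every group.

Mince and digest in Liberase (start around 0.25 mg/mL) for 30 to 45 minutes at 28°C, pipetting regularly. Wash cold, filter at 40 µm, and add DAPI. Using a 100 µm nozzle and nontransgenic fins for gating, sort 1,000 to 5,000 live GFP-positive singlets into RLT Plus.

Extract with a micro kit, make SMART-Seq libraries in one batch, and sequence about 25 million reads each.

Include day 1 in the practice run, because mature reporters like bglap fade as osteoblasts dedifferentiate. If yield is poor and leftover rays still glow, digest longer.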